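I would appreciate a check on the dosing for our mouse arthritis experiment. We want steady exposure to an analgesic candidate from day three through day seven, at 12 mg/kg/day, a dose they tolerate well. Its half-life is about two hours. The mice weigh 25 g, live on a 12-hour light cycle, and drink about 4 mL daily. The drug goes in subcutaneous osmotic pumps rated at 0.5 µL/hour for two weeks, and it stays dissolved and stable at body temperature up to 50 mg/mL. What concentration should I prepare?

Prepare 25 mg/mL, using the ordinary daily dose calculation. A two-hour half-life causes daytime gaps when mice dose themselves from a water bottle, because they drink mostly at night and clear the drug while resting. Your pumps deliver at the same rate whether the animals are drinking or asleep, so the daily dose is spread evenly.

Each mouse needs 12 mg/kg/day × 0.025 kg, or 0.3 mg/day. The pump releases 0.5 µL/hour × 24 hours, or 0.012 mL/day. Dividing 0.3 by 0.012 gives 25 mg/mL, comfortably within your solubility limit. Substitute the mean pumping rate for your lot if it differs from the nominal one.

Fill the pumps aseptically, weigh them before and after to confirm filling, and prime them as the manufacturer directs. Once flow is steady, plasma levels approach their plateau in about five half-lives, or ten hours, well ahead of day three. Arrange the usual pain relief for implantation with your veterinarian, and measure the residual volume at removal to check delivery.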